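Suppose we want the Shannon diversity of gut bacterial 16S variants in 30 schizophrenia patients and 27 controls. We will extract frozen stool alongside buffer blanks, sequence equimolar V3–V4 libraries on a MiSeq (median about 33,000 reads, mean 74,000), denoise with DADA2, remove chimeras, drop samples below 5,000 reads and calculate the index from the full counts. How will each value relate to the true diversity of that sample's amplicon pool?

Consider a single amplicon in a finished library. It waits frozen as stable DNA, is diluted into the pool, denatured and loaded, and then either seeds a cluster or washes away. Extraction and PCR biases have already acted, so they affect how the pool represents the gut, but not the quantity asked about. The molecule's chance of being read is nearly independent of its identity, apart from a modest length preference, so the reads approximate a random draw.

A molecule from a rare variant may be missed in a shallow library and seen in a deep one. The mean depth is well above the median, so depths are clearly uneven, which would matter for richness or Faith's phylogenetic diversity. Shannon, however, weights variants by abundance, and one at a frequency of 1 in 10,000 contributes only about 0.001 natural-log units. The sampling bias is roughly the number of variants divided by twice the read count. For 300 variants, that is about 0.03 at 5,000 reads and 0.005 at 33,000, against typical values of 3 to 4 and differences between people of several tenths.

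Once read, the molecule still has to survive denoising. DADA2 does not normally call singletons and may merge a rare variant with an abundant neighbour, while residual errors and chimeras add a little diversity back. The net loss is plausibly a few hundredths, perhaps around 0.1 in the shallowest samples. To create a sizeable group difference, one group would have to sit mostly near the cutoff, which equimolar pooling gives no reason to expect.

Each value should therefore be a close, usually slightly low, estimate of its amplicon pool's true Shannon diversity, typically within a few percent and largely independent of depth above 5,000 reads. Calculating the index from the full counts is reasonable, and the values can be compared between patients and controls as planned.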